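A frog egg cell making a light-driven ion pump should pass current when illuminated. Fuse a fluorescent protein directly to the pump's end, however, and the current can vanish, possibly through obstruction or poor delivery to the surface. Even fluorescence at the surface doesn't establish that the pump works.

In fission yeast, tagging a motor that helps separate chromosomes can leave growth and spore counts looking normal while disturbing the first meiotic division. Faulty divisions often finish anyway, so counting more spores won't expose the trouble.

In both cases, an attachment changes its carrier's behaviour, and a convenient sign of success fails to test the activity that matters.

**Exercise**

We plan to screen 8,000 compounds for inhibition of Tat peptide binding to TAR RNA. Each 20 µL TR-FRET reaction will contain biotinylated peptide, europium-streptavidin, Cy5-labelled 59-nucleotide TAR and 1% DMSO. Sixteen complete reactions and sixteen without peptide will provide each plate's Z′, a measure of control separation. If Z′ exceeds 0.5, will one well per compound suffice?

**Solution**

The peptide carries a large detection complex, which may alter its contacts. That complex corresponds to the fluorescent tags, and a good Z′ to the reassuring spore count. But whereas the pump and motor lose function, this system gains a largely nonspecific signal, possibly through clustering on streptavidin. True inhibitors could look inactive in any number of replicates.

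Before deciding on replication, choose tags and RNA length by how much signal mutants and competitors remove. Moving biotin to the RNA doesn't help. Use N-terminally FLAG-tagged peptide and a 31-nucleotide Cy5 hairpin, each near 50 nM, with 2.5 nM europium anti-FLAG. The signal is weaker but displaceable.

Confirm that bulge-deleted RNA and arginine-substituted peptide each bring it toward background, and that unlabelled wild-type partners compete while mutants don't. Then recalculate Z′ from uninhibited and competitor-treated wells, and consider single wells only if that value exceeds 0.5.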